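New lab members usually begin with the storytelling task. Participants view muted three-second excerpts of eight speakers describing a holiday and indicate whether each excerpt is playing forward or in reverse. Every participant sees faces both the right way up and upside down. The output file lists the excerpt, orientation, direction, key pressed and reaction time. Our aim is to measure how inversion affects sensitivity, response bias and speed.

Orientation and playback direction can each make a face look abnormal, and participants may confuse the two when both vary unpredictably.

1. Run one orientation per block, switching only during a break. Shuffling everything can itself create bias and speed differences, apparently because upright suggests "forward" and switching takes effort. The upright sensitivity advantage should survive blocking.
2. Start half the participants with inverted faces to balance practice.
3. Shuffle equal numbers of forward and reversed excerpts within blocks, so direction stays unpredictable.
4. Reuse excerpts across orientations and mark blinks, which make direction easier to judge.
5. Collect responses after playback to equalize viewing.
6. Separate sensitivity from bias per participant and orientation using d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. H and F are the "forward" rates for forward and reversed excerpts, and z is the inverse cumulative normal.
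7. Compare d′, c and log reaction time across orientations and block orders. Test c against zero, since a general "forward" preference can remain.

Support for blocking is still modest. Confirm it by randomizing participants to equally long blocked or shuffled sessions and testing whether their inversion effects differ.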